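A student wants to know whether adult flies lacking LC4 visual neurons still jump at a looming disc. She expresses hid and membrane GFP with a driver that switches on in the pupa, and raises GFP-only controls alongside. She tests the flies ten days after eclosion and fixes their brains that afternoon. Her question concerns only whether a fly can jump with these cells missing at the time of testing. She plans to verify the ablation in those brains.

**1. What is the usual way to verify ablation, and when does it mislead?**

The usual check is to confirm that the cells are missing in adults. It misleads when it is used to claim that they were already missing during development. Hid has to build up, the neurons have to die, and their remains have to be cleared. In the pupal brain, roughly half the membrane signal can persist two days after a driver starts, even though almost none survives in adults. A developmental experiment therefore needs a driver chosen by the loss measured during the process of interest.

**2. Does that concern apply to this student?**

It does not. She needs the cells absent in ten-day-old adults, and she examines the brains on the day of testing. Whether the neurons vanished early or late in pupal life does not change whether they were present during the assay. Her adult check is the right one, and she has no need for a pupal time course or an earlier driver.

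**3. How should she complete the experiment?**

She should stain both groups with the same neuropil marker and image the same region and depth with identical settings. For each brain, she calculates R = mean GFP / mean neuropil counterstain. She then calculates loss = 1 − mean R(ablated) / mean R(control), using the ten-day-old controls. Because GFP can come from debris as well as living cells, she should count any surviving somata. She should also confirm that the surrounding neuropil looks intact.

If the cells are essentially gone, she compares the fraction of flies that jump in each group. Preserved jumping would show that flies can respond without LC4 neurons. Reduced jumping, with normal general movement and normal parental controls, would show that the ablation impairs the response.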